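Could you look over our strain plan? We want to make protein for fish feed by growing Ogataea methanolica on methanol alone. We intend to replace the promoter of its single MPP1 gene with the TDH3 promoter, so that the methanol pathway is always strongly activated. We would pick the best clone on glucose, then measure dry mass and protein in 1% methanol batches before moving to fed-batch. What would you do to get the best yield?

I would first find out whether the swap costs you growth. In Komagataella phaffii and Candida boidinii, a lone TDH3-driven copy of this activator gene makes too little for methanol batch culture. The former grows slowly and the latter not at all, even when glucose growth is normal. My hunch is that leftover formaldehyde accounts for some of the slowness. Your species could respond differently, so here is my plan.

1. Save the parent and verify copy number in three edited clones.
2. Grow all four for several days with only 1% methanol as carbon, measuring growth, dry mass and protein per gram of methanol.
3. If the clones are slower, add a TDH3-MPP1 copy and rerun. Two copies fully rescue K. phaffii, but C. boidinii remains slow with three, so I can't promise you a number.
4. If the gap remains, go back to one native-promoter copy.
5. Repeat the comparison in fed-batch, where the ranking may change.

Keep the parent as your production strain unless an edited clone beats it on protein yield.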